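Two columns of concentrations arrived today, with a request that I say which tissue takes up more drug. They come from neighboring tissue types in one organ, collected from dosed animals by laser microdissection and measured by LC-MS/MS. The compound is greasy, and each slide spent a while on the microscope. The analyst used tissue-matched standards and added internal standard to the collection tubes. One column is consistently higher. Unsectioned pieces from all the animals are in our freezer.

I should homogenize and assay both tissue types from those same animals before naming a winner. Microdissection may miss more drug in one tissue, even swapping their order, and standards introduced in the tube can't register earlier decay or drug that stays bound.

For each tissue, I'll take f as the geometric mean of the per-animal microdissection-to-homogenate ratios. My answer is then raw A/B × f(B) / f(A), with both factors' errors included. If the stored pieces prove unusable, I'll say that both tissues contain drug and leave their order open.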